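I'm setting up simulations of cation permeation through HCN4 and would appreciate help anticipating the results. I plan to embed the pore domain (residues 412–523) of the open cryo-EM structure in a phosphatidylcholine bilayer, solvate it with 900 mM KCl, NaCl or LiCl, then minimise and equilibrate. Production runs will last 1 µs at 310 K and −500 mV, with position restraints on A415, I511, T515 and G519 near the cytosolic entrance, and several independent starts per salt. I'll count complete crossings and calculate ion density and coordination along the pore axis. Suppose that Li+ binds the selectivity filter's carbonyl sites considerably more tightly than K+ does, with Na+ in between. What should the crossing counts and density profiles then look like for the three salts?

I first wonder whether the isolated pore will stay open without its voltage sensors. Sustained narrowing or drying would suppress every salt's current, but the restraints hold the cytosolic gate where that would most likely happen, while leaving the filter flexible. I therefore doubt collapse will determine the result.

Counting crossings works best for highly conducting potassium channels, and HCN conducts only around a picosiemens. At 500 mV, that gives roughly three ions per microsecond, perhaps several times more in 900 mM salt. I should expect small counts, with zero meaning slow permeation and not necessarily none. Tighter binding should slow passage further, because leaving the filter becomes limiting, although fixed-charge force fields may exaggerate this for Li+.

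So I expect K+ to cross most often, roughly a few to a few tens of times per run, Na+ rarely or never, and Li+ probably never. Density peaks should follow the opposite order: sharp, persistent Li+ peaks near the carbonyl planes, intermediate Na+ peaks, and broader K+ density spanning sites as ions exchange. Na+ and Li+ may tie at zero crossings, so I would distinguish them by residence times and coordination. An occupied filter above a hydrated gate would indicate ion trapping in an open pore.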